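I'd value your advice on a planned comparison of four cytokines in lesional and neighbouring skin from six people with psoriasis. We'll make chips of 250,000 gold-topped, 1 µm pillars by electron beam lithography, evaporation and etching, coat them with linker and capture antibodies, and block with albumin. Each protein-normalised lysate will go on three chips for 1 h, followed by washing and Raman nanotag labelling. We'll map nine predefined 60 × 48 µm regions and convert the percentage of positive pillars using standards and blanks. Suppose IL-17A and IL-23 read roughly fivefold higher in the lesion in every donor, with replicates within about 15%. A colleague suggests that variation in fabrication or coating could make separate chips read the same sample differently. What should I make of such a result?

I'll follow an IL-17A or IL-23 molecule onto a chip. During its hour there, its chance of capture depends on the gold surface and the density of working antibody, so your colleague's mechanism is real. But the molecule meets the same kind of surface whichever biopsy it came from. Your replicates already use separate chips and put that variation at about 15%, against a fivefold difference. Chips would have to favour lesions massively in all six donors, which is implausible unless tissue type tracked fabrication or coating batch. Mixing the allocation covers that.

While waiting in lysate or being washed, the molecule might also be degraded or let go. Matched handling should make those losses broadly similar, and extra protease activity in lesions would more likely shrink the difference than create it.

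I would take the result as a real, roughly fivefold increase in immunoreactive IL-17A and IL-23 per unit of extracted protein in lesional versus neighbouring skin, provided the readings fall within the standard curves. It fits the established role of this pathway in psoriasis. Chip variation adds modest uncertainty to the size of the increase but does not explain it.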